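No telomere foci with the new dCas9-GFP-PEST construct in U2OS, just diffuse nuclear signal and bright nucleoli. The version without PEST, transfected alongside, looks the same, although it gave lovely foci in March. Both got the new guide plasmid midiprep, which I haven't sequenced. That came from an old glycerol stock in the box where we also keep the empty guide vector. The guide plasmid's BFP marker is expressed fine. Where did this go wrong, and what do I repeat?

The new guide midiprep is the likely culprit, and it may well be the empty vector. Diffuse nuclear signal with bright nucleoli is typical of dCas9-GFP without a guide, and your previously good construct failed with the same prep. BFP only shows that the backbone got in, since the empty vector expresses it too.

Sequence the midiprep before transfecting it again, using a U6 primer or whole-plasmid sequencing, and check both spacer and scaffold. That will also catch a wrong or mutated guide. For a same-day hint, digest it beside the empty vector with the cloning enzyme, provided guide insertion destroys those sites.

If it's wrong, retransform any DNA left from March, or streak the stock and sequence a few single colonies. Failing that, reclone the guide from oligos. Make a fresh, clearly labelled glycerol stock from the verified clone.

Then repeat just the transfection, with both dCas9 constructs, each with verified guide and empty vector. Include the March guide DNA if you have it, and image at 24 to 48 hours. Should the midiprep prove correct, reduce the dCas9 plasmid five to tenfold relative to guide and look at dim cells, because excess protein hides foci.

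Don't redesign the PEST construct yet, as it hasn't had a fair test.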